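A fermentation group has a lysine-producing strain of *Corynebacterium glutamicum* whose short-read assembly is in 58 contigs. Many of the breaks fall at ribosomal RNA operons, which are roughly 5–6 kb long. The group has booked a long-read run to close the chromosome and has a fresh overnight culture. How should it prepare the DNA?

Work backwards from the reads. A read places a repeat only if it reaches unique sequence on both sides, and it cannot cover more of the genome than its source molecule does. Fragments of about 20 kb would leave a comfortable margin.

Fragment length depends first on how the cell is opened. Force sufficient to break this tough envelope also breaks DNA, so expect about 2–8 kb from routine physical lysis. Detergents spare the DNA but tend to leave it inside the cells. They need help that involves no force, which suggests an enzyme.

Zymolyase seems unsuitable because the bacterium lacks its main target, yeast β-1,3-glucan. However, the commercial preparation also contains protease, which may help detergents breach the envelope. It follows that you should use that mixture, rather than purified glucanase, and include a warm stage to favour proteolysis.

1. Collect 25 ml of saturated LB culture at 4,000 × g for 5 minutes.
2. Resuspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A.
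3. Include 30 units of Zymolyase 100T. At 100 units/mg, that is 0.3 mg.
4. Hold at 50°C for 30 minutes, then at 37°C for 3 hours with occasional gentle mixing.
5. Extract with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol, using inversion and wide-bore tips.

The checks follow from the same reasoning. Long DNA thickens a solution, so a watery lysate with a low fluorometric yield suggests unopened cells. A pulsed-field gel should show roughly 20 kb, while a smear under 10 kb suggests shearing or degradation. Reads may still be much shorter than the input.

The protease link in this argument is unproven, and the evidence for the recipe is narrow. Keep every ingredient and test your strain alongside an enzyme-free tube.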